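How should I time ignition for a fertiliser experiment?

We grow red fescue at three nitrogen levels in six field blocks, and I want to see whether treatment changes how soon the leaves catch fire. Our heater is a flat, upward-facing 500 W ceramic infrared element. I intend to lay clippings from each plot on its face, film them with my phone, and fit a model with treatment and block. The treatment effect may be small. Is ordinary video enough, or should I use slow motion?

Ordinary video will probably do, provided you hold the clippings off the element. Leaves this fine heat so fast that contact with a powerful radiant heater can light them immediately. All three treatments would read about zero, and slow motion would only show the clippings catching while you were still putting them down.

1. Clamp a 2-mm wire mesh roughly 1 cm over the face. This is the essential change, because gentler heating stretches the delay into something measurable.
2. Let the heater stabilise and put a thermocouple at the bare mesh. Start at 370–400 °C, with air moving steadily upward at 0.1 m/s. These values have a narrow basis and apply to epiradiator discs, so your element may need a different gap.
3. Snip the blades to 2 cm and weigh out 0.2 g. Less may not light, and more can make pile depth matter.
4. Try your finest, driest clippings and your coarsest, wettest ones. Widen the gap if the first flame comes almost as soon as you let go, and narrow it if anything merely smoulders. Aim for a few seconds, then lock the clamp for all blocks.
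5. Record at 25 frames per second or more. Divide the frames between placement and first flame by the frame rate.
6. Run each plot's material both fresh, kept sealed for no more than 48 hours, and after at least 48 hours at 70 °C. Moisture content is (fresh mass − dry mass)/dry mass. Fresh delay minus dry delay gives the moisture effect, which helps show whether nitrogen acts through leaf water.
7. Choose replication from the pilot variance, keeping plots as your experimental units. Before fitting the model, make sure the times are not bunched at the shortest interval you can resolve.

Any effect you find concerns leaf ignition. How the standing sward burns needs its own test.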